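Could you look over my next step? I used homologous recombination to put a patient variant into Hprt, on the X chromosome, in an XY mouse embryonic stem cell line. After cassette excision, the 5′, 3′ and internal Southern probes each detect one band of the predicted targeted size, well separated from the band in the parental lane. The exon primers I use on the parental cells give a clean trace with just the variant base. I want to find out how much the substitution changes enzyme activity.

The standard validation relies on fragment sizes and sequencing, which can miss a large tandem duplication when a second chromosome masks the retained normal copy. Your gene is X-linked in XY cells, so there is no such mask. Any surviving normal copy would have shown up as a parental band and base, and you see neither. Accept the replacement and go on to the enzyme assay. Grow targeted and parental cells side by side, prepare several independent lysates of each, and compare initial reaction rates per milligram of protein.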